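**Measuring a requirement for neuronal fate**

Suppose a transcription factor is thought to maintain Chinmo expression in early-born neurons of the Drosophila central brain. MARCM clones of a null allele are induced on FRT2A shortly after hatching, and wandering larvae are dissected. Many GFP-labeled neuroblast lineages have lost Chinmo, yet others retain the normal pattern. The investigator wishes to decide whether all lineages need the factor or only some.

Sorting green lineages by phenotype cannot settle this question, because green lineages have two origins. Some have lost tub-GAL80 through recombination. Others descend from a neuroblast that stopped expressing the intact transgene, and these retain a working copy of the gene under study. They may make up around one clone in five, although insertions differ so much that each needs its own measurement.

Devote one imaging channel to genotype. Either stain for the transcription factor, or follow loss of a GAL4-independent marker placed distal to the FRT on the GAL80 arm. The marker is more informative, since it separates heterozygotes from mutants with lingering protein. Brightness, a second UAS reporter and missing GAL80 RNA cannot identify true clones. Classify each clone with the Chinmo channel hidden, restrict the analysis to verified mutants, and record the number that failed.

Next, count neuroblast clones per lobe, zeros included, in matched uninduced siblings (b) and induced larvae (m). The ratio b/m approximates the false fraction. Ideally, add heat-shocked larvae lacking FLP, because leaky FLP makes real recombinants. If the share of lineages retaining Chinmo is near b/m, the data are compatible with every lineage needing the factor.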